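How much longer does a water-sensitive polymer last in mild acid? Simple hydrolysis suggests tenfold per pH unit, but poly(dimethylaminoethyl acrylate) gains far less, probably because neighbouring amino groups create conditions that bulk pH misrepresents. The rule describes simpler molecules, and any such rule makes newcomers seem more like its original subjects than they are.

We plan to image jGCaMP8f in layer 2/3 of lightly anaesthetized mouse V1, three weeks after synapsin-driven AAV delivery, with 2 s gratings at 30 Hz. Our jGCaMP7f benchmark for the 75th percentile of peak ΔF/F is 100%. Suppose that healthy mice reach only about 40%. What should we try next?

This benchmark, like the tenfold rule, has been carried beyond the class that produced it, and so predicts the old class's behaviour. Here it runs high, and could send us troubleshooting sound preparations.

Although jGCaMP8f responds more strongly to single spikes, its grating peaks at 30 Hz are about 0.4 times those of jGCaMP7f. Frames miss brief peaks, and faster decay probably reduces build-up too. A score of 40% is therefore expected.

1. Confirm that stimulus, frame rate and analysis match the benchmark's, then multiply it by 0.4.
2. Set normal limits from per-animal scores of healthy jGCaMP8f mice.
3. To gauge missed peaks, record a narrow field at 120 Hz and compare it with every fourth frame, treating blank periods identically. Faster scanning may not close the gap.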